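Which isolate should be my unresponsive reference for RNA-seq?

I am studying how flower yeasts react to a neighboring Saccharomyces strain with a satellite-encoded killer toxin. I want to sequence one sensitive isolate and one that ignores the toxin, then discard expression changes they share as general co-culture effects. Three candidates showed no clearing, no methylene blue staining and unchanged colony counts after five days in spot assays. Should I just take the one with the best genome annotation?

First incubate the candidates longer and examine the shape of the cells beside the producer. Clearing, dye and colony counts all report inhibition or death, so they can agree while missing a late white halo of living, elongated cells. If your reference responds that way, your filter could discard real toxin-response genes.

1. Make a matched control by growing the producer on rich medium with about 5 µM cycloheximide. Verify that it has lost both the satellite double-stranded RNA and the ability to kill your sensitive isolate.
2. Spot the producer and cured derivative on each candidate lawn, with about ten independent replicates.
3. Read clearing and staining around day five, then continue incubating, logging white or raised rings separately. They can pass for thick growth. Timing is poorly established, so take your endpoint from a known halo-forming pair. Otherwise, alternate-day readings for two weeks are a sensible but untested start.
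4. Collect lawn into buffered saline from the ring (or beside the producer if there is none), from beside the cured spot, and from far away. In a counting chamber, calculate elongated cells divided by normal cells, using a criterion fixed beforehand.
5. Dilute to 1,000 cells/mL, plate 100 µL, and count colonies three days later. Relative viability is the count from beside the producer divided by the distant count.
6. Compare locations, using Welch's t-test if variances differ, and report inhibition, death and shape separately.

Nitrogen shortage, carbon source and temperature also affect elongation, so attribute a halo to the toxin only if the cured spot lacks it. Even that shows satellite dependence without proving that the toxin alone suffices.

Choose a candidate with no inhibition, death or shape change at the late endpoint, with working controls, and describe it as "no response detected." Nobody knows how common these halos are, so all three may qualify. Annotation can then break the tie.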